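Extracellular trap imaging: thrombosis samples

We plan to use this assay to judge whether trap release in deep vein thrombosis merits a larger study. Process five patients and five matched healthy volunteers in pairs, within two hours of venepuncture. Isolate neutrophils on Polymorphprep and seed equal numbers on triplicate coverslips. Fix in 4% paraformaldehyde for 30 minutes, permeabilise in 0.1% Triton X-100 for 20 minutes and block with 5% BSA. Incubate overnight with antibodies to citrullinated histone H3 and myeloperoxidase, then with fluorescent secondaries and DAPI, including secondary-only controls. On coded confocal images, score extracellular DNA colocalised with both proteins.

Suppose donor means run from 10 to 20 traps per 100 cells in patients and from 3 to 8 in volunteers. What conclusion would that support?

Starting from the blood tube, the first question is which cells reach the coverslip. Polymorphprep gives a granulocyte band that is normally mostly neutrophils, with some eosinophils, mononuclear cells and red cells. Red cells have no nuclei to count, and the other contaminants mainly dilute the denominator. Your ranges centre on roughly 15 and 5.5 traps per 100 cells, so if patient preparations were 90% neutrophils, volunteer preparations would need to be only about a third neutrophils to explain the gap. That is implausible with fresh blood processed in pairs, and it would be obvious from nuclear shape and myeloperoxidase staining in your images.

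Some neutrophils also get left behind. Activated, low-density cells can stay with the mononuclear band, and traps already released in the circulation are discarded with the plasma. Washing can then strip fragile traps from the coverslip. These losses lower the absolute count, but they should either affect both groups similarly or preferentially remove the patients' most trap-prone cells. They are more likely to shrink your difference than to create it.

Finally, isolation and contact with glass can provoke release, which may account for some of the volunteers' baseline. Both groups get the same handling, so a stronger response in patient cells is still a real difference in their behaviour. Fixation precedes permeabilisation, and requiring extracellular DNA with both citrullinated H3 and myeloperoxidase makes ordinary debris an unlikely source of the signal.

The result would support going ahead with the larger study. Every patient exceeds every volunteer, with a roughly threefold difference, indicating that neutrophils from these patients release traps more readily ex vivo. It would not establish that traps cause the thrombosis, since the clot or its treatment could also prime the cells, so record anticoagulant use and time since onset in the follow-up.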